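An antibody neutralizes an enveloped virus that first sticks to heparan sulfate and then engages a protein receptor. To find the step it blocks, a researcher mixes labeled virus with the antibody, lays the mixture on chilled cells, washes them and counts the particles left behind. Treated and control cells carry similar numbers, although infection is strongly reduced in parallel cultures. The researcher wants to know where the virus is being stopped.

Measure binding at 37°C too, and score penetration separately, before calling this block post-attachment. The reason follows from how the counts arise.

A particle must tether, bind firmly and then penetrate. Counts on ice may mostly reflect tethering, so an antibody that prevents firm binding can leave them unchanged while halving the particles that warm cells retain.

To include that step, add pretreated virus directly at 37°C for 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later. Count surface and internal particles together to obtain N per cell. With capsid and envelope labeled separately, let f be the fraction of capsids lacking envelope signal.

Each cell receives N × f capsids. Dividing treated by control gives:

Relative delivery ≈ A × P, where A = N(treated)/N(control) and P = f(treated)/f(control).

Low A with normal cold binding suggests impaired stable attachment. Normal A with low P supports a penetration block, and both effects can coexist.

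Evidence for the temperature discrepancy is thin, and degradation could also lower N, so check an early time course.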